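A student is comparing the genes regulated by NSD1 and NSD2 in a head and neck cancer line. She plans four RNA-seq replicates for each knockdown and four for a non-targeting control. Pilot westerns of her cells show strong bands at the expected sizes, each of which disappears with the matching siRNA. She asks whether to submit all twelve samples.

Question 1. When does giving every enzyme an equal arm waste libraries?

Answer. It does so when the line lacks a target, leaving only noise and off-target changes to find. That is likely for NSD1 in HepG2, where its mRNA is at most about 1% of TBP.

Question 2. Does that concern apply to her cells?

Answer. It does not. Correctly sized bands that vanish on knockdown show that her own stock makes both proteins.

Question 3. How should she proceed?

Answer. She should blot H3K36me2 against total H3 as usual, sequence all twelve samples and verify key genes with independent siRNAs.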